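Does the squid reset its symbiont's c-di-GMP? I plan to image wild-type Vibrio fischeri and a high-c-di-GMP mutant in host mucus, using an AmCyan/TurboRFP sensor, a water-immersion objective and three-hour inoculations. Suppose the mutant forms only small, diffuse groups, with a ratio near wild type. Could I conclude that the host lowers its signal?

Both observations would depend on one probe inside living cells. If it disturbs those cells, the observations fail together and cannot corroborate each other. Similarly, strongly expressed calcium indicators can make mouse neurons overexcitable, so their recordings describe an altered brain.

Your mutant is the strain most liable to overproduce its reporter. This sensor can disrupt such a strain's aggregates in squid, probably for that reason, although the evidence is thin. You could credit the host with your plasmid's work.

Withhold the conclusion and put GFP-only versions of both strains into separate squid, matching dose and time. Get morphology from them, and believe a ratio only where aggregate area, number and compactness agree across versions. If the GFP mutant forms large aggregates, its c-di-GMP level in the host remains unknown.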